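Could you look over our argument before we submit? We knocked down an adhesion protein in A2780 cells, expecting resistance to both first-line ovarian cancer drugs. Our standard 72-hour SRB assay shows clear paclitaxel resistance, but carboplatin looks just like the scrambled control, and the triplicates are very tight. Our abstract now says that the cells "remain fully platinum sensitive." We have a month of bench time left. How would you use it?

I would spend it on a longer carboplatin exposure, because your abstract depends on an early negative. Cells can look equally sensitive on day three and differ many times over by day five, probably because the stain initially includes cells already destined to die. Tight triplicates and a paclitaxel effect cannot tell you that you waited long enough for carboplatin.

In week one, find a density that keeps untreated wells growing for 120 hours, starting around 2,500 to 5,000 cells per well. Add several lower concentrations to capture the later IC50.

In weeks two and three, complete three independent experiments with paired 72-hour and 120-hour plates, plus one fixed at dosing. Express each line relative to its own untreated wells, and calculate the knockdown-to-scrambled IC50 ratio at each time.

In week four, follow up any separation by correcting for growth rate and measuring cleaved PARP and caspase-3 on day five.

We don't know how widely this masking occurs, so you may find nothing. Either way, replace "fully platinum sensitive" with the ratios, confidence intervals and exposure times.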